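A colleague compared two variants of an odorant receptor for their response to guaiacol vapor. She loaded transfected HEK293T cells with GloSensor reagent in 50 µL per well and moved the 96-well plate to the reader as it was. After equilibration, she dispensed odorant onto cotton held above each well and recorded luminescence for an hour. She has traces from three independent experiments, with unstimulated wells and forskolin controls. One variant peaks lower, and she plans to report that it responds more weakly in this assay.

Her comparison can go ahead as planned. A weak vapor response can mislead when medium has been drawn off to bring the odorant closer to the cells. Thinning the layer to 20 µL can cost roughly two thirds of the peak, so unequal volumes can pass for a receptor difference. Here, both variants were loaded and read in the same 50 µL. Nothing was removed, and she needs neither a volume correction nor a volume series to compare them.

The review therefore follows the ordinary steps.

1. Confirm that both variants had the same loading, normally two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent.
2. Confirm that delivery was the same. A suitable routine is to place a 7 mm cotton ball clear of the liquid, equilibrate for 20 minutes in the reader, add 150 µL of aqueous odorant, starting at 100 µM, and read every five seconds.
3. Look at wells that received forskolin on the cotton. Forskolin is nonvolatile, so a response there would suggest that liquid had reached the cells.
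4. At every time point, subtract the signal of unstimulated wells expressing the same variant. Take the peak of each difference trace.
5. Inspect the baselines and the responses to forskolin added directly to the medium at one final concentration. These help show whether the cells and reporter worked comparably. Dim baselines can inflate fold changes.
6. Compare the peaks across the three experiments, treating each experiment as one replicate.

If the controls are sound and the difference is consistent, she can report that the variant gives a smaller response to guaiacol vapor under these conditions. As in any receptor assay, deciding whether that reflects surface expression or signaling would take further work.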